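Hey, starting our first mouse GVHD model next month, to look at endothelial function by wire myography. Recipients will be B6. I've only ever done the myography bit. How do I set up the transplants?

I'd use BALB/c donors into your B6 recipients, a well-established full MHC mismatch for acute GVHD. Use sex-matched mice aged 10 to 12 weeks, and get someone experienced to do the first injections with you.

Give about 11 Gy in two equal doses, three to four hours apart, checking your facility's B6 dose because irradiators differ. Within 24 hours, inject 5 to 10 million T-cell-depleted marrow cells plus purified splenic T cells by tail vein in 200 µl PBS. Pilot 1, 2 and 4 million T cells in about five mice each, aiming for moderate disease that lets them reach myography at three to four weeks.

Flush femurs and tibias aseptically, filter at 70 µm, and deplete with CD90.2 beads. Isolate splenic T cells by negative selection, and keep everything on ice. Budget one donor per three recipients.

Include a group given only depleted BALB/c marrow, and a syngeneic group given B6 marrow and T cells. Irradiation itself impairs endothelial relaxation, so untreated mice aren't a sufficient control.

Provide sterile cages, wet mash and gel. Weigh daily and score weight loss, posture, activity, fur and skin, with humane endpoints approved beforehand. Expect a radiation dip in week one, followed by persistent or renewed loss with GVHD. Check chimerism at harvest using H-2Kd and H-2Kb. Marrow-only deaths around days 10 to 14 suggest graft failure, so check the injections and increase the marrow dose.

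If you need slower disease, use a minor mismatch such as LP/J into B6. Busulfan and cyclophosphamide conditioning is useful if radiation injury masks your effect.

Stagger transplants to match your myograph capacity, with every group in each round. Mesenteric arteries are a good starting point, with acetylcholine and nitroprusside curves to separate endothelial from smooth muscle effects. Drop any usual exclusion for poor acetylcholine relaxation, since that could discard your phenotype.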